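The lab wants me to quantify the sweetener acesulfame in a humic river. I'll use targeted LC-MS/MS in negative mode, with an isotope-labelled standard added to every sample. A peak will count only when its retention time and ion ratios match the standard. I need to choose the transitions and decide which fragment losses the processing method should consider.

I should use the ordinary quantifier and qualifier transitions, both consistent with acesulfame's known formula. Nothing here calls for a wider search of losses.

The humic water and the sulfur do remind me of a different job. When unknown peaks in terrestrial organic matter receive CHNOS formulas from their masses, some, especially CHOS peaks, match losses containing phosphorus, chlorine or fluorine. The evidence is modest and the cause is open. In that work I would search losses with those elements before filtering, since the formula is itself the claim under test.

Here, identity rests on agreement with a labelled standard in retention time and ion ratios. I am not deriving a formula from an unknown peak, so whatever causes those odd matches has no bearing on my choice of transitions. Matrix interference is a matter for my normal blanks and ion-ratio checks.

I'll optimize the formula-consistent transitions, build the calibration curve from analyte-to-standard area ratios and quantify the river samples as usual.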